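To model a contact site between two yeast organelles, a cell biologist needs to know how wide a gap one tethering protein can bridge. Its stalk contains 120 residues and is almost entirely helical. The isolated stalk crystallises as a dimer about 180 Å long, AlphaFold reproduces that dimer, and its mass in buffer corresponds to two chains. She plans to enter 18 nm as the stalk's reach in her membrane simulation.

The reach follows from how often each chain traverses the stalk. With N residues making n passes, the length is about 1.5N/n Å, and a dimer's cross-section contains 2n helices. One pass gives 180 Å and two helices. Two passes give 90 Å and four.

Mass does not depend on n. Crystallisation and AlphaFold each select among packings of similar energy, so they can agree on the wrong n. Her reach could thus be double the true value.

X-ray scattering does depend on n, because it arises from distances within the particle. She should record it as the dimer leaves a size-exclusion column (SEC-SAXS). Transforming the curve gives the pair-distance distribution, whose upper limit is the length.

Averaging a rod over all orientations contributes a factor of 1/q to the intensity I, where q = 4π sin(θ)/λ. Finite thickness contributes exp(−q²Rc²/2). Multiplying and taking logarithms gives

ln(qI) = constant − q²Rc²/2.

A linear fit with qRc below about 1.3 yields the cross-sectional radius Rc. For a single rod-like species, experience suggests 8–9 Å when n = 1 and 10–14 Å when n = 2. Once length and radius indicate the same n, she should simulate with the measured length.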